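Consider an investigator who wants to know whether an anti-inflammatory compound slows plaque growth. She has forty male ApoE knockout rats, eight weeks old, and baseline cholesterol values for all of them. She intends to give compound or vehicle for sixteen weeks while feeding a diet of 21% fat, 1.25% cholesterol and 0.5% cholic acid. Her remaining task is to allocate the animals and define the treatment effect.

Allocation must wait, because this Paigen diet can kill every knockout within two weeks. Wild-type rats tolerate it for months, but knockouts clear lipoproteins poorly and may die suddenly, apparently from pulmonary edema.

She should first ask whether chow will serve, since it gives mild aortic root lesions by six months of age. If she needs more disease, she should pilot a 15% fat Paigen or cholate-free Western diet in a few knockouts for at least four weeks, leaving the others on chow. Breathing and activity need checking at least twice daily, and lipids at baseline, around day five and weekly. Labored breathing requires euthanasia, and a continuing steep lipid rise requires withdrawing the diet. Edema or emboli at necropsy disqualify it.

She can then randomize to compound, vehicle and chow groups. The treatment effect is the compound-minus-vehicle difference in mean percentage of root area occupied by plaque.

Evidence for this mortality is narrow and laboratories disagree, so she must verify survival in her own line and keep watching after the pilot.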